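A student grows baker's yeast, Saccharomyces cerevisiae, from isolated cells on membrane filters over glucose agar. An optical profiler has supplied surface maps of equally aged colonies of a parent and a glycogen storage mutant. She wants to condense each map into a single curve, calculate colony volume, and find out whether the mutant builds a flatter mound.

Start with one founder on a uniform support. Its descendants bud and push each other aside, with no direction favored over many generations. The surface can therefore be written as h(r, θ) = H(r) + e(r, θ), where e is local roughness with mean zero.

This description can fail when cells propel themselves. Flagellated E. coli move on filters even over hard agar, distorting their colonies, which is why shape assays in that organism use a fliC deletion. Baker's yeast has no flagella and cannot swim, so the student can use her strains and maps as they stand.

Averaging over angle suppresses e and gives

H(r) ≈ (1/2π) ∫ h(r, θ) dθ,

integrated over a full turn. In practice, she subtracts the filter height, locates the colony center and averages the pixels in concentric rings. A ring has area 2πr dr, so the volume out to the edge is

V = 2π ∫ r H(r) dr.

She should compare volume, central height, radius and dH/dr across independent cultures to decide whether the mutant is flatter.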